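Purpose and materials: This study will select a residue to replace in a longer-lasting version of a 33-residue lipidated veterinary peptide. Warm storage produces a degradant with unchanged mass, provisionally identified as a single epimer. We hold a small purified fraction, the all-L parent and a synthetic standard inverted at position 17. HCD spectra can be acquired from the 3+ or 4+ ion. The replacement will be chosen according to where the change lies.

Most analysts would first fragment 3+, hoping that reduced proton mobility preserves stereochemical differences. However, that precursor can yield complete sequence coverage with no indication of the site, leaving the redesign without a target.

We will therefore provisionally use 4+, after comparing both charges on the position 17 standard and parent. The chosen charge must show a gain near y16²⁺ or y15²⁺. This check is required because support for 4+ comes from a single peptide and instrument.

We will collect twenty spectra per sample, starting at 20% normalised collision energy. Each b and y ion matched within 10 ppm will be divided by the summed matched intensity, with fragment charges kept separate. Degradant-minus-parent differences for y²⁺ ions will undergo t-tests, and independent parent runs must agree.

The strongest significant gain, at y(n), will define a window of about three residues including 33 − n and 32 − n. Replacement will proceed only once a synthetic epimer confirms the position. A flat profile will be recorded as unresolved, since sites outside the central region can escape detection.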